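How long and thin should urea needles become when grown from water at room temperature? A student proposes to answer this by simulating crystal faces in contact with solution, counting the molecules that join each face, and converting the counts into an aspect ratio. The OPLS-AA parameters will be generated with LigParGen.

Shape follows from face velocities, each equal to net attachments per unit area and time multiplied by molecular volume. Attachment requires a lasting lattice and mobile solute. LigParGen's urea, effectively distinct from tabulated OPLS-AA, can give overdense, nearly immobile supersaturated solutions. Going by a lone visual assessment, its crystal can also become amorphous at 300 K despite reasonable minimized dimensions and cohesive energy. Therefore, adopt tabulated OPLS-AA or urea-optimized GAFF-D3 whole. Count attachments only after confirming that packing survives about 10 ns of dynamics and checking solution density and diffusion against experiment.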